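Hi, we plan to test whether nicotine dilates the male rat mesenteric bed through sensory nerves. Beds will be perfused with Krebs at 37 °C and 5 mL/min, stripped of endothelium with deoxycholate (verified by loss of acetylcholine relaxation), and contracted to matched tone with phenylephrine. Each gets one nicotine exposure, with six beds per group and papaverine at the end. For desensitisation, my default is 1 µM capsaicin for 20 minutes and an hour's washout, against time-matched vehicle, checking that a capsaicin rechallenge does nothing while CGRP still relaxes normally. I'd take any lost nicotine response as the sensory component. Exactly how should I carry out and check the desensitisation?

We want the two groups to differ only in sensory nerve function, so let's consider what else capsaicin could change. It can relax smooth muscle directly and block other channels, but mainly at concentrations well above 1 µM, and we wash for an hour. It also releases a large amount of CGRP, which could leave tone low or desensitise the muscle's receptors. Matched tone and a normal CGRP response deal with both, while papaverine gives us each bed's maximum. Deoxycholate and elapsed time are common to both groups, and a single nicotine exposure avoids tachyphylaxis.

Nicotine also stimulates sympathetic terminals, so we measure the balance of constriction and dilation. Those terminals should be spared by this capsaicin dose, leaving the difference between groups attributable to sensory nerves. We wouldn't add guanethidine, because nicotine may reach the sensory fibres through sympathetic ones, and we could erase the effect we want.

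Now we turn to the checks themselves. If we gave the capsaicin rechallenge before nicotine, we would release peptide from the vehicle beds and partly desensitise our own controls. Putting it afterwards removes that problem. CGRP should precede the rechallenge, since capsaicin causes prolonged dilation in intact beds.

A silent rechallenge could also mean that TRPV1 is desensitised while some peptide remains releasable through nicotinic receptors. That would make us underestimate the sensory contribution, but it would not create a false loss of response.

So we keep 1 µM capsaicin for 20 minutes and the hour's washout against vehicle, then match tone and give nicotine, submaximal CGRP, capsaicin and papaverine in that order, allowing tone to recover between them. With the checks passed and capsaicin dilating the vehicle beds, there is little risk in calling the lost response sensory-dependent, though we can't assume that any remaining dilation is non-sensory.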